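A fly geneticist uses a brain driver to learn what chosen brain neurons do. Activating one such driver increases sleep and then reduces it, which resembles a rebound. Yet the later drop probably comes from nerve cord neurons that the driver also labels.

An immunologist uses a Rorc lineage reporter to count innate lymphoid cells. The much commoner T cells carry it too, and those displaying little receptor escape exclusion and swell the count. In each case, a genetic label covers more than the population it is used for.

**Worked case**

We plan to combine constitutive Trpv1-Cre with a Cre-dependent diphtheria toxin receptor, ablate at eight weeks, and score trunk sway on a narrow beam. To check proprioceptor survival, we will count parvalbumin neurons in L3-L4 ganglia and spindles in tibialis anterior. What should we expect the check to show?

A single driver defines the lesion, so every population that has ever used it is exposed. Corresponding to the cord neurons and T cells are some proprioceptors that express Trpv1 in the embryo. They keep the receptor, even though ablation comes later.

Expect a nearly normal check that overstates sparing, and invites blaming any sway on lost pain sensation. These proprioceptors supply back muscles, contact the median motor column and differ molecularly from limb proprioceptors. Back-type cells form about 10% of the L3-L4 pool but 60% at mid-thoracic levels. The fraction killed is unknown, but losing half would lower those counts by 5% and 30%.

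Therefore count T6-T9 ganglia separately, using parvalbumin with Runx3. Count innervated spindles and tendon organs in erector spinae, and compare VGLUT1 boutons on median and lateral column motor neurons, all against littermates.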